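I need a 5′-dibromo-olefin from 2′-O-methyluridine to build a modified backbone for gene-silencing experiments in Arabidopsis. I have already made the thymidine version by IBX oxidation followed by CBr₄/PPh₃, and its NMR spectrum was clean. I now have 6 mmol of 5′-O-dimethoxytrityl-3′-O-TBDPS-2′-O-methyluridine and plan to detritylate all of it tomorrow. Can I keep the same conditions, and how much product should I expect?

**Best answer:** Leave the trityl on until you have benzoylated N3. With its base unprotected, your uridine can give mostly a very polar product that heating and waiting will not rescue. The uracil may be reacting with the new aldehyde, although that is unproven.

Stir your compound with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. The order matters because a free 5′-hydroxyl would be esterified too. After workup, detritylate for one hour in 3% trichloroacetic acid in dichloromethane with triethylsilane (3 equivalents), wash with bicarbonate and chromatograph. Make sure the imide NH signal is gone.

Try a small portion next. Heat it with IBX (2.5 equivalents) in acetonitrile for two hours in an 85 °C bath behind a shield, then chill, filter and coevaporate with dry acetonitrile. Add the crude aldehyde dropwise to CBr₄ (2 equivalents) and PPh₃ (4 equivalents), premixed in dichloromethane for 30 minutes at 0 °C, and stir for two hours at room temperature.

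Expect about half through oxidation and olefination, or roughly 2 mmol from your whole stock.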